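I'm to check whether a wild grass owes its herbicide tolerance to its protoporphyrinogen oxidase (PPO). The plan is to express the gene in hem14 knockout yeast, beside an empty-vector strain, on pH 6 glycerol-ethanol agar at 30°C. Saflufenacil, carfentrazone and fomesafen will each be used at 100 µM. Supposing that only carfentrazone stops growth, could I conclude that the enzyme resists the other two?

Most people would ask whether the yeast can grow without the grass enzyme, but the empty vector covers that.

What bothers me is that three different chemicals get a single set of conditions. Whichever is furthest from its own working range will look weakest. Gene-finding programs show this pattern: train them all on genes with the same long stretch of flanking DNA, and one loses accuracy while another doesn't, for no known reason.

My shared setting is the plate recipe. Saflufenacil happens to be weaker against yeast at pH 6, probably because little of it is uncharged and able to enter. Fomesafen can leave yeast growing even when the enzyme is highly sensitive. An ordinary PPO could therefore give exactly this result, and I'd be reporting resistance that isn't there.

Growth means resistance only where a sensitive control fails, so I'll add a known sensitive PPO and find each herbicide's conditions with it. I'll try pH 3 and pH 6 with twofold dose steps, expecting to need hundreds of times the enzyme IC50. My starting points are 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6. If fomesafen never stops that control, I'll test it on the purified grass enzyme.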